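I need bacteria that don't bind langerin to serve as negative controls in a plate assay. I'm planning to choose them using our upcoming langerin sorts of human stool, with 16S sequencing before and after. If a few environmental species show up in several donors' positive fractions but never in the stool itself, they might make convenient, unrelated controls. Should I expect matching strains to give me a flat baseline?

I must test each matching species in pure culture before calling any of them a negative control. I can't count on a flat baseline, because variants that recur only after these sorts can match specific binders. Even a strain of *Aquamicrobium defluvii*, from a sewage sludge genus, binds langerin. That doesn't mean most will bind, but a single binder among my controls could inflate the background and hide real positives.

The sequencing can't decide this for me. With no measured input abundance, these variants get no enrichment score.

I'll grow each candidate as I would for the plate assay, then check it by flow cytometry in 2 mM CaCl₂ with langerin at 25 µg/mL and from 0 to 50 µg/mL. Staining blocked by 20 µg/mL mannan and separately by 10 mM EGTA marks a specific binder. That verdict concerns my culture and doesn't establish what was in the sorter or the donors.

I'll move any specific binders to the positive-control shortlist and choose negatives only from strains that stay at background throughout the titration.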